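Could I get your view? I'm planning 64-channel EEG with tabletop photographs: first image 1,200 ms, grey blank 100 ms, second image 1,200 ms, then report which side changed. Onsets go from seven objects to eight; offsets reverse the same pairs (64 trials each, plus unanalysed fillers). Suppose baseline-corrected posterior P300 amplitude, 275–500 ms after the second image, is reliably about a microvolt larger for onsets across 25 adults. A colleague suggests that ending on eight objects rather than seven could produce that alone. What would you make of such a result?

Change direction and final object count are indeed tied together in this design, so the question is whether one extra object could plausibly generate a microvolt of posterior positivity at 275–500 ms.

An eighth object raises the count by about 14%, but changes much less of the whole photograph. Such modest differences in contour and contrast chiefly affect earlier visual responses. To explain the result through number alone, P300 would have to rise about a microvolt per object in an already crowded scene. That is implausibly steep. Seven and eight both exceed the subitising range and the usual working memory capacity of three or four items, and greater load tends, if anything, to reduce P300. Its amplitude depends much more on detecting and evaluating the task-relevant event.

A related possibility is that the baseline carries a difference from the first image, which contains seven objects for onsets and eight for offsets. However, its transient response has largely passed after 1,200 ms, sustained memory activity should be at its plateau in both conditions, and the response to the blank should be nearly identical. Any residue is likely to be far below a microvolt. Reversing the same pairs also matches object identity and location.

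The result is therefore best read as a real difference in processing appearances and disappearances, consistent with onsets being more readily detected or receiving more attention. Final count is not formally excluded, and comparing seven-to-eight with nine-to-eight trials would address it, but it is an unlikely explanation.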